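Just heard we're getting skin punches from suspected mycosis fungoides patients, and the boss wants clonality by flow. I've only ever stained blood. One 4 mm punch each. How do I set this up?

Use a short collagenase digest, then look for TRBC1 or TRBC2 restriction within phenotypically abnormal T cells. First confirm that histology has its own biopsy, and practice on surplus surgical skin.

1. Collect the punch in cold RPMI, never formalin, and process it that day.
2. Trim the fat but keep the epidermis, where the tumor cells often sit. Mince finely.
3. Digest in 1 to 2 mL of medium with about 1 mg/mL collagenase IV and 50 µg/mL DNase I, shaking at 37°C for 60 minutes initially. Avoid dispase and trypsin, which can strip CD4.
4. Press through a 70 µm strainer and wash.
5. Stain one tube for viability, CD45, CD3, CD4, CD8, CD7, CD26, TRBC1 and TRBC2. TRBC1 alone can give spurious dim subsets, even in benign samples. Acquire everything, since patches may yield only hundreds to thousands of T cells.
6. Gate abnormal populations first. Either chain above about 85% supports clonality, provided the cells express surface CD3 and are not gamma/delta. Tumors can lack both chains, so follow up double-negative populations by PCR. I would call fewer than about 100 events insufficient.

TRBC2 stains can undercount, depending on the reagent and lab, so first check that healthy alpha/beta T cells give two distinct clusters with few double negatives. Put some blood mononuclear cells through the same digest to reveal enzyme damage masquerading as antigen loss. If markers suffer, shorten the digest or dissociate mechanically, accepting fewer cells. A negative result does not exclude mycosis fungoides, and your fallback is TCR PCR or sequencing on the histology block.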